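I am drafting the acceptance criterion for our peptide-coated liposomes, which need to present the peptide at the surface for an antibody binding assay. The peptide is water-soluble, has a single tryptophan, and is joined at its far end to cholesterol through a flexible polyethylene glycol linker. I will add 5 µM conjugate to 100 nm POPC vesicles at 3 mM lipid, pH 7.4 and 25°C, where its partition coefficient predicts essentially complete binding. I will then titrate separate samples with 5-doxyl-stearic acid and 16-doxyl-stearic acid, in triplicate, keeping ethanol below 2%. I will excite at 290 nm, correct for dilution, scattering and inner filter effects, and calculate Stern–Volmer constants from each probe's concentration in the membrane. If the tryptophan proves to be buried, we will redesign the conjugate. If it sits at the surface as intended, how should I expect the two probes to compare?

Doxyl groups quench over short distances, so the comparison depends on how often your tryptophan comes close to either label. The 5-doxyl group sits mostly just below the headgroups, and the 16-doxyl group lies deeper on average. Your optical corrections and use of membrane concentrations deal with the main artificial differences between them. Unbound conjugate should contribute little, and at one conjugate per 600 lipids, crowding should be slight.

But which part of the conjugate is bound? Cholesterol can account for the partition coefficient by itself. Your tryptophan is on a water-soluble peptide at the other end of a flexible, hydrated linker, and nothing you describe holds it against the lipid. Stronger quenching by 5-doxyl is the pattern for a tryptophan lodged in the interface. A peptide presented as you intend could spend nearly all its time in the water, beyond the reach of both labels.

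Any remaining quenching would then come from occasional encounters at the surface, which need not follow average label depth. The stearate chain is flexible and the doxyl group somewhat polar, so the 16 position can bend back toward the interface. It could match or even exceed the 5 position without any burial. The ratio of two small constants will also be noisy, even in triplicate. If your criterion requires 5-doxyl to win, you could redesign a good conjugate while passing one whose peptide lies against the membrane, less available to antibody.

Could the size of the constants serve instead of their order? I would not rely on that either. With such tethered peptides, it has been observed experimentally that 16-doxyl can quench clearly, with nothing from 5-doxyl, while the tryptophan remains exposed to water. Chain flexibility alone would not have predicted so lopsided a result, and its cause and generality are uncertain. A limit on doxyl quenching could therefore still fail a good conjugate.

Your antibody needs the peptide to face the water, and you can measure that directly. Compare acrylamide quenching and emission spectra for the conjugate with and without vesicles. Burial should sharply reduce the acrylamide constant and usually gives brighter, bluer emission, whereas an exposed residue should keep most of its accessibility and emit near 350 nm. Run the unconjugated peptide alongside to show what vesicles do to the measurement, and verify binding with di-8-ANEPPS, because unbound material would pass too.

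Write the criterion around those measurements, reserving redesign for strong protection accompanied by a spectral change. Expect no dependable order from the doxyl probes, with quenching by 16-doxyl alone entirely compatible with the presentation you intend.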